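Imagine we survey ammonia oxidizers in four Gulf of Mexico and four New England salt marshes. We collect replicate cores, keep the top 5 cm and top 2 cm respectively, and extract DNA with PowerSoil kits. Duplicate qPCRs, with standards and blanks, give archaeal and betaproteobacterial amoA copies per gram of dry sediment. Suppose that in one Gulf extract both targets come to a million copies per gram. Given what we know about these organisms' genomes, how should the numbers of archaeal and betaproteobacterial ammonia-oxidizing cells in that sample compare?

We should expect roughly two to three times as many archaeal as betaproteobacterial cells. Ammonia-oxidizing archaea generally carry one amoA copy per genome, whereas their betaproteobacterial counterparts typically carry two or three. Taking one genome per cell, we estimate about a million archaeal cells per gram and roughly 330,000 to 500,000 betaproteobacterial cells.

Might our different sampling depths distort this? They could affect a comparison between the Gulf and New England, but both numbers here come from one extract of the same top 5 cm, so depth is identical for the two groups. In this sample, equal gene counts mean that archaea make up about two-thirds to three-quarters of these cells.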